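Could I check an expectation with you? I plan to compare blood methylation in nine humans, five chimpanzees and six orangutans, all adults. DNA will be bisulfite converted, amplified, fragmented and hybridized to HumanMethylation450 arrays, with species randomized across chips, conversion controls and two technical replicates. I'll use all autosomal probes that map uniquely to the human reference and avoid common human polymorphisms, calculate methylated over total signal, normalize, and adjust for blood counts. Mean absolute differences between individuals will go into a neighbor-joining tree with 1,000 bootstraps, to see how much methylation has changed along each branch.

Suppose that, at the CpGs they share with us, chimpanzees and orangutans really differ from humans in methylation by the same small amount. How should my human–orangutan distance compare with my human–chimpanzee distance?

I start with what this array was built for: human DNA, in which each 50-base probe matches its target and the queried CpG exists. Your filters secure those properties only for humans. With roughly 1.2% sequence divergence in chimpanzees and 3% in orangutans, I estimate that about 45% and 80% of probes, respectively, would carry a mismatch, somewhat fewer in conserved regions.

Would taking methylated over total signal cancel that? It partly would, especially for mismatches far from the queried base. But mismatches near the 3′ end impair extension, and weak signals drift towards background ratios. Worse, a methylated CpG that has mutated to TpG reads as unmethylated. If just 3% of sites acquired a false difference of 0.7, that would add about 0.02 to the mean distance, rivalling a small biological difference. Absolute differences accumulate errors in either direction, and neither normalization nor technical replicates will remove them.

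I therefore expect your human–orangutan distance to come out clearly larger than your human–chimpanzee distance, despite equal true differences. The tree would show an inflated orangutan branch, probably with excellent bootstrap support, because the array is partly measuring sequence divergence. Before interpreting branch lengths, I would keep only probes that match uniquely and perfectly in all three genomes, with the CpG intact and no known polymorphism in any of the species. On that set, the two distances should be roughly equal, given similar variation within species.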